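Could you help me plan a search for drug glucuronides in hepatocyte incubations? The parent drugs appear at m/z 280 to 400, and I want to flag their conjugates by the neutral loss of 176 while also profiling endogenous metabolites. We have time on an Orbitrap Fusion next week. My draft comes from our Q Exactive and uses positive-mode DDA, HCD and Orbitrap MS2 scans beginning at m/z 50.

Raise the first mass to about 85 before running samples. Your search needs the aglycone fragments at 280 to 400, and a Fusion detects HCD fragments poorly above roughly five times the first mass. The setting that served your Q Exactive would give useful coverage only to about 250, so real conjugates could go unflagged. Starting at 85 moves that soft limit to around 425.

Experience differs between laboratories, so confirm this on your instrument. Inject a small metabolite, a parent drug and a heavy glucuronide standard with starts of 50, 70, 85 and 100. Hold collision energy and ion filling constant, and compare absolute intensities of the large fragments and remaining precursor. Keep the lowest start that preserves what you need. If that includes an intact conjugate at 576, also try 576 divided by five, or about 115.

For endogenous compounds below 250, add an injection starting at 50 to recover amino acid fragments at 70, 72 and 84. Tune collision energy last, beginning with stepped values of 10, 30 and 50%, and then run your search.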